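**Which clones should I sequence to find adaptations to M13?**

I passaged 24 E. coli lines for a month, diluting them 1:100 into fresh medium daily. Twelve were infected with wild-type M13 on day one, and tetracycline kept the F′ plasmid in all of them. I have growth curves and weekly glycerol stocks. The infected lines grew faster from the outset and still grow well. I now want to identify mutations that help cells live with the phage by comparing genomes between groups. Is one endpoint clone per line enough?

**Best answer**

First find out which lines still have M13. Output falls in established infections and phage-free daughters arise, so plain dilution can leave most lines without phage, even when infection helps growth. Tetracycline only keeps the receptor plasmid, and fast growth can outlast infection. You could be sequencing weeks of adaptation to broth.

Revive the stocks, including controls, and spot 2 µl of each cell-free filtrate on a 0.7% agar overlay seeded with susceptible ancestor. Run phage-gene PCR on cells from negative lines, since defective or integrated genomes can remain. Only lines that stayed positive represent a month with productive phage. Check individual clones too, because a positive population can contain uninfected cells.

If few lines qualify, restart with about 1% fresh hosts at every transfer. Grow uninfected ancestor overnight from frozen stock, dilute it 1:100, and add 2 µl to 196 µl of medium and 2 µl of the previous culture, adjusting if densities differ. Supplement controls identically so that gene flow does not confound your comparison, and repeat the spots every five passages and before choosing clones.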